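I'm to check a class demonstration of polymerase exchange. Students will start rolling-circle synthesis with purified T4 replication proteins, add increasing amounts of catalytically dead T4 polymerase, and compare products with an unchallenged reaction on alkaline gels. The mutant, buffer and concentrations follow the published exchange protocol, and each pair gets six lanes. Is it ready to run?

I notice that we treat an inactive protein purely as a blocker, inside a machine with many contacts. A damaged protein can retain functions that reverse the expected result, which is possibly why some disruptive yeast mutations give salt resistance when deleting the gene gives sensitivity.

To spoil this demonstration, the mutant would have to prop up the fork while largely failing to replace the working enzyme. That may be what happens in SV40 replisomes, where dead Pol δ can lengthen runs, perhaps by steadying the helicase.

But these are T4 proteins, under the very conditions where dead polymerase is known to enter moving forks and shut them down. I'm not carrying a precedent into a different replisome. I'll approve the plan as written, with one unchallenged lane and five doses, and expect less synthesis as the dose rises.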